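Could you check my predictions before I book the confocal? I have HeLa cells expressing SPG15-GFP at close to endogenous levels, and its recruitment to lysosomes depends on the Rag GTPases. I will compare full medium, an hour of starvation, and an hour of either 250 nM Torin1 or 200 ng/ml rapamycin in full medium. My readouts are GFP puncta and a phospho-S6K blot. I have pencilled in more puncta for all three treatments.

Change both drug predictions to a decrease. Expect starvation highest, fed cells next, and the inhibitors lowest, with even the basal puncta largely gone.

All three treatments lower phospho-S6K, but they leave mTORC1 in different places. Starvation switches the Rags and releases it. The drugs leave the Rags in their fed state and trap mTORC1 on lysosomes, where it may exclude SPG15.

1. Stain for mTOR and LAMP1 alongside GFP, including a vehicle control. Confirm that mTOR disperses with starvation and stays punctate with the drugs.
2. Amplify with anti-GFP so that a loss from the dim baseline is visible. Define the floor with an hour of 100 nM wortmannin, since the complex also needs PI3P.
3. Count puncta per cell at one threshold, keeping cells with none. Avoid overall brightness, because released protein can make cells look brighter.
4. Divide each treated mean by the vehicle mean within each replicate.

The size of the drop is not well established, and competition remains a hypothesis. Test it by asking whether RAPTOR knockdown prevents the drug effect.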